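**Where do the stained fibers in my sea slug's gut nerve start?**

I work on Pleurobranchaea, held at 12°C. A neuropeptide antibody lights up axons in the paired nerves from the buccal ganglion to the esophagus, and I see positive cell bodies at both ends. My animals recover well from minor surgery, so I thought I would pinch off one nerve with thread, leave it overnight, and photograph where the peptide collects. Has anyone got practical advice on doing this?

Run a time course that reaches at least three days, and watch for staining to drain from one segment. In the Aplysia esophageal nerve near 15°C, an overnight wait is too short and two days is unreliable. By about three days, the part isolated from its cell bodies becomes faint, probably because those axons are degenerating. The attached part need not gain anything, despite what transport speeds suggest.

That guidance is based on little evidence even in Aplysia. With another species and colder water, you have to establish the timing yourself. I would do it this way:

1. Assign animals to several intervals, such as one, three, five and seven days. If they are scarce, favor three days and one later time. These are values to try.
2. Operate under anesthesia, with the body in cold, aerated seawater, and reach the nerve through a small incision.
3. Place a 6-0 silk tie midway along the unbranched stretch, pulling hard enough to interrupt the axons completely. Keep the opposite nerve intact.
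4. Stitch the opening, add cyanoacrylate, and monitor feeding. Hold the temperature steady.
5. At each interval, take the ganglion and both nerves as one piece. Fix overnight, starting with 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer, and then immunostain.
6. Photograph the entire length of both nerves at one exposure. Check each segment against the intact nerve, because a contrast at the thread alone could be either gain or loss.
7. Adopt an interval at which the same segment fades reproducibly.

A pale stretch next to the ganglion points to mostly peripheral neurons, and a pale stretch next to the gut points to central ones. An unchanged nerve tells you nothing yet, and a few persistent fibers are ambiguous. Finish with biocytin backfills toward the likely source plus peptide staining, repeated several times because small cells are easily missed.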